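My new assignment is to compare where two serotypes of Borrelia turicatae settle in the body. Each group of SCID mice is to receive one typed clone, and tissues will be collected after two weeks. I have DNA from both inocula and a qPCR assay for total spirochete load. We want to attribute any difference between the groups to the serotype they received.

Collect earlier, on a day chosen by typing serial pilot samples: that is my first priority. Relapsing fever spirochetes switch surface proteins without antibody selection, so my qPCR could count variants as founders. With B. hermsii, most SCID cultures are likely to be mixed by day 10. That timing may not transfer, and day 3, my starting guess, has support only from B. hermsii in immunocompetent mice. I will compare each sample's expression-locus digest and trace with its inoculum, checking for extra bands and overlapping peaks before crediting anything to one serotype.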